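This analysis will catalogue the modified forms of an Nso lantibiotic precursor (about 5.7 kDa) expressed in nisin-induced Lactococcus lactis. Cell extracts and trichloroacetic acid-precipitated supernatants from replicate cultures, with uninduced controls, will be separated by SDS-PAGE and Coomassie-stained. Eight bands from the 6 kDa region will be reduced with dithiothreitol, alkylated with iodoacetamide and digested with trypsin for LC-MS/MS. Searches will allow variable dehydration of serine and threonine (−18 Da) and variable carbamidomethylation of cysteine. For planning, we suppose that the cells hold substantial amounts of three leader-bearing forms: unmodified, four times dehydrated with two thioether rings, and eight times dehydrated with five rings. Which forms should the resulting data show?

Only material in the excised bands can be identified, so we considered whether modification could move a form outside them. Four dehydrations remove 72 Da and eight remove 144 Da, at most about 2.5% of the precursor's mass, and ring closure changes the mass no further. Rings may alter mobility slightly, but small peptides run as broad bands, all three forms retain the leader, and eight bands are being taken from the region. A shift large enough to lose an abundant form is unlikely.

Dehydration will be read from losses in multiples of 18 Da. Free cysteines will gain 57 Da on alkylation, whereas thioether cysteines resist reduction and remain unlabelled, so rings will be inferred from missing alkylation together with sparse fragmentation across the bridged residues. Signal strengths will not give proportions, because the forms digest and ionise differently.

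The induced cell extracts should therefore show peptides from all three forms: unmodified with every cysteine alkylated, four times dehydrated with two cysteines protected, and eight times dehydrated with five protected.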